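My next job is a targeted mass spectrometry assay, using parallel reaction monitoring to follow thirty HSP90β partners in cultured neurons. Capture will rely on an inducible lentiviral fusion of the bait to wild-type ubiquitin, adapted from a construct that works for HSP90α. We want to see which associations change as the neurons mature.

Lysine 48 is intact in this ubiquitin, and only a paralog recommends the design. In U2OS cells, HSP70 tolerates that lysine, while HSC70 loses nearly every hit unless it becomes arginine (K48R). The conjugates may be getting degraded. My bait could be vulnerable too, whatever the detector.

I will try K48R first, alongside wild-type, in neurons, each with its own diglycine-deleted control, checking bait levels, conjugate ladders and pilot purifications. Wild-type goes into the assay only if it roughly matches K48R at enriching known partners over control.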